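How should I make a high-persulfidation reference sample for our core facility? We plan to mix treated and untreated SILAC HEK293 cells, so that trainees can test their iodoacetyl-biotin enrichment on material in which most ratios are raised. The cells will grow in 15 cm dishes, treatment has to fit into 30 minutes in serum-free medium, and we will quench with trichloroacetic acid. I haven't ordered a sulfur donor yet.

Best answer: You need a short treatment to produce a dependable chemical change, so ask whether each candidate can make that change by itself. When a reagent needs an intervening reaction, the yield depends on how quickly the system supplies it, and even a generous dose may achieve little.

The obvious purchases, NaSH and Na₂S, are in that position. Sulfide cannot directly modify a reduced thiol, which is probably part of why 200 μM for half an hour can leave almost no sites measurably increased in HEK293 cells. Your reference could then have ratios near one, and trainees with perfect technique would think they had failed.

Order the polysulfide Na₂S₄, and use 200 μM for your 30 minutes. Expect most quantified peptides to rise at least 1.3-fold. GYY4137 can also raise most sites, but at 1 mM for four hours, which your schedule rules out.

Results with sulfide salts are mixed, as other labs see total persulfidation rise in other cells after 1 to 24 hours, for untested reasons. If you would like to use one, first run a small batch against vehicle, with Na₂S₄ as the positive control. Normalize to non-cysteine peptides in the unenriched input, and scale up only a treatment that shifts the distribution.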